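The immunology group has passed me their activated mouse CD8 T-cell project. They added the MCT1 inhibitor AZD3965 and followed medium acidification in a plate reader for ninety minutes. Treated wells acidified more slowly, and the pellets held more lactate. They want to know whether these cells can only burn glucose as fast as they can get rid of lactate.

Trapped lactate could work either way here. It steepens the outward gradient, which largely rescues export in partly inhibited pancreatic cancer lines, but it also slows glycolysis in mouse T cells. Findings differ between labs, with lasting reductions possible in breast cancer and osteosarcoma, so I must test these cultures, starting with added L-lactate at fixed pH.

Neither dose nor pellet lactate tells me permeability, P. I will equilibrate cSNARF1-loaded cells with 30 mM lactate for five minutes and remove it quickly, keeping the inhibitor present. P is the initial rate of rise in intracellular pH (pHi), times separately measured intrinsic buffering capacity, divided by [H⁺]in[lactate]in. Loaded lactate is 30 mM × 10^(pHi − bath pH).

Next I will follow lactate output for 16 hours in well-buffered medium and plot the post-lag rate against P, tracking pHi at every dose. Stable output means compensation, and a proportional fall at unchanged pHi supports export limitation. Slight cytoplasmic acidification by drug or spent medium can imitate that fall, so any shift calls for a drug-free flux–pHi curve, made by varying medium pH.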